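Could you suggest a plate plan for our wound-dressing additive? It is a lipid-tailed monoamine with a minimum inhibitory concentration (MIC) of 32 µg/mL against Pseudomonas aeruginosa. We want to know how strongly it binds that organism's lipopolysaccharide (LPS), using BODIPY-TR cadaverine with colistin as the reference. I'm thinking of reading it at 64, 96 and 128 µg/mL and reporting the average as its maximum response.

A quick average of those doses could understate binding. Monocationic α-hydrazido acid amphiphiles on E. coli LPS lose fluorescence beyond about their MIC, even below their critical micelle concentration. That isn't established for your pairing, so test it.

Make twofold steps from 4 to 128 µg/mL, with and without LPS. Keep the whole range if the LPS curve rises or plateaus and the control stays flat. If only the LPS curve falls, work below its peak; if both fall, lower the doses or switch assays. If you can't run this, begin with 4, 8, 16 and 32 µg/mL and report the rising response without calling it a maximum.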